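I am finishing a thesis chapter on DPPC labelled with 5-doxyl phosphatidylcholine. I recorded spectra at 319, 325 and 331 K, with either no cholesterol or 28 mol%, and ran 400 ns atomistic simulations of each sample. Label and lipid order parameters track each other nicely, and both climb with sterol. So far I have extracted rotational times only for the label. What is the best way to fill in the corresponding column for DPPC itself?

Fill that column from the DPPC coordinates, because agreement in order does not imply agreement in timing. A carbon-5 nitroxide is typically several times slower than its host in such simulations, and cholesterol can roughly double the gap. A conversion factor calibrated in pure DPPC would thus assign the lipid a slowdown belonging to the label.

Your order parameters cannot supply the times either. With its diffusion coefficient held constant, wobbling in a cone predicts quicker relaxation as the cone tightens. The host's effective time tends instead to stay about level, as though diffusion slowed enough to compensate.

Start with comparable directions. Cross the two N–C bond vectors of each nitroxide, cross the two C–H vectors on carbon 5 of each unlabelled sn-2 chain, and normalise both. Following just one C–H bond measures a different motion.

Next, for each direction u, average C(t) = ⟨[3(u(0)·u(t))² − 1]/2⟩ over molecules and starting frames. Make sure each curve flattens, since an uncertain plateau also distorts the time.

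Then comes the essential step. Fit every curve independently to

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Leave all four parameters free. Enter S as the order and wτ1 + (1 − w)τ2 as the effective time. At each of your three temperatures, calculate the ratio of times with and without sterol, once for the label and once for DPPC.

Finally, generate spectra from the trajectories and overlay your recordings. Include more probes until the shape stops changing, as even a dozen may leave sampling noise. A good match supports the label's dynamics alone.

The evidence for a level host time is narrow, and other laboratories report mixed outcomes, so check it using your own ratios and independent NMR relaxation data. Do not extend it to gel-phase samples or other label positions.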